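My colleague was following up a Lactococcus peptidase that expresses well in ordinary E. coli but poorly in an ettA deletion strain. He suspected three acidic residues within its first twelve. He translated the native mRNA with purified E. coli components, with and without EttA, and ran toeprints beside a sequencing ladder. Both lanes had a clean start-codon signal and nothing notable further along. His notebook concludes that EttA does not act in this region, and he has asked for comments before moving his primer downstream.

The gel does not support that conclusion. His design assumes that a ribosome in difficulty waits on the mRNA until reverse transcriptase reaches it. Acidic nascent peptides can destabilise ribosomes, which probably then fall off. Without EttA they would be gone, and with EttA they would have moved on, leaving both lanes empty at the site. Moving far downstream is also unpromising, since this kind of dependence is strongest within 20 residues and fades by about 30.

He should repeat the experiment with EttA-EQ2, in which both catalytic Walker B glutamates are replaced by glutamine. It enters an empty E site and stays because it cannot hydrolyse ATP. Although it holds some ribosomes at initiation, enough can escape to be captured at the motif.

1. He should purify EQ2 as well as active EttA, keeping the growth-arresting mutant repressed until induction.
2. He needs a matched template with the acidic residues converted to asparagine or glutamine.
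3. Each template should receive buffer, active EttA or EQ2, with proteins initially at 5 µM. If EQ2 yields nothing beyond the initiation band, he should titrate it down.
4. Both templates need a thiostrepton or retapamulin lane, a ribosome-free lane and ladders.
5. He can then assign P sites about 15–16 nucleotides upstream of the bands.

Because EQ2 inhibits translation in its own right, an internal band is meaningful only if it vanishes from the neutralised template treated identically. Such a band, absent with buffer, would suggest a captured unstable complex. A fainter one with active EttA would still fit rescue. A buffer band cleared by active EttA would instead indicate a stable stall.

Support for this design is qualitative and narrow. He should identify the causal residue through reporter point mutations, and claim drop-off only after a separate test, such as detecting released peptidyl-tRNA.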